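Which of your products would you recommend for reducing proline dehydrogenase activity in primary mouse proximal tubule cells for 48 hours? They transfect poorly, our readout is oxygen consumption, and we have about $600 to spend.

I don't sell products, but I'd buy N-propargylglycine (N-PPG), an irreversible PRODH inhibitor that works in intact cells without transfection. A small quantity should fit your budget, though check current prices. Make sure it's the N-substituted compound, because DL-propargylglycine, often sold as PAG, inhibits cystathionine gamma-lyase instead.

Pilot 0.5, 1, 2.5 and 5 mM for 48 hours, checking the medium's pH and replacing medium and compound at 24 hours. Inhibition should persist through the washes before your assay. N-PPG can also trigger a mitochondrial stress response, so choose the lowest effective dose that spares viability and succinate respiration, and normalize to cell number.

Tubule cells burn other fuels readily, so oxygen consumption in complete medium may barely change. You'll get a clearer answer in permeabilized cells given ADP and 2 to 5 mM L-proline.

The inexpensive alternative is (S)-tetrahydro-2-furoic acid at 5 to 10 mM, neutralized before use. It's better if you want reversibility, but it competes with proline and must stay in the assay medium. I'd skip its newer relative, S-5-oxo-2-tetrahydrofurancarboxylic acid, which can leave proline respiration unchanged in mouse kidney mitochondria. Intact cells may differ, so check whichever you buy in your pilot. For genetic confirmation, self-delivering siRNA or adenoviral shRNA avoids transfection, though either usually needs at least 72 hours and could take your whole budget.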